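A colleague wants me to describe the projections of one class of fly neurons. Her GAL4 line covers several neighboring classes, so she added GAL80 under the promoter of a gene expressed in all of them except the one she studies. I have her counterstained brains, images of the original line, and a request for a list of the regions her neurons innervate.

What catches my eye is that the specificity rests on where a gene is expressed, and nobody has looked at which cells went dark. GAL80 can silence one class and leave another labeled, probably because the balance of GAL80 and GAL4 differs between cells. If I subtract classes on paper, her list may include regions that only the neighbors reach.

So my candidates are all the classes in the original line. I'll cross one off only when the counterstain shows me its somata without reporter, and I'll record the labeled somata separately for every brain.

Wherever an unwanted class persists, I'll account for its known arbor first. The leftover branches go provisionally to her neurons. That reasoning requires neighbors with known, distinguishable anatomy, so shared tracts get no owner.

Finally, I'll ask for an independent, narrower driver, inspect it for stray cells too, and see whether the branches end in the same places. If her class proves to be labeled alone, I can skip the exclusion and trace it directly.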